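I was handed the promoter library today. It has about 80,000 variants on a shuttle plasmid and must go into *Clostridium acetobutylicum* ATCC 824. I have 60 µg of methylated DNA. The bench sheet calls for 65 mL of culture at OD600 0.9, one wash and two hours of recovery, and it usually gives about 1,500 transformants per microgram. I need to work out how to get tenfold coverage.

I should harvest at OD600 0.2–0.25, grow about five times more culture and wash twice. Following the sheet would turn all my DNA into about 90,000 clones, and I need 800,000. An early-harvest preparation can be better by a factor of a thousand or more, perhaps because young cells admit DNA more easily.

The evening before, I will set up serial dilutions in 2×YTG, anaerobically at 37°C. In the morning, 10 mL of a vigorously growing one goes into 310 mL. The reading I must not miss is 0.2–0.25. The culture will look thin, but if I want more cells, I need another bottle rather than another hour.

I will split it into six tubes and spin for 10 minutes at 5,000 × g and 4°C. My wash is ice-cold anaerobic 270 mM sucrose with 5 mM each of Na₂HPO₄ and NaH₂PO₄, at pH 7.4. Each pellet gets 40 mL and then 15 mL, and I will combine them into two tubes for the final spin. Resuspending in 1.6 mL altogether and adding DMSO to 10% covers two or three pulses. Leftovers reportedly keep at −80°C and need 20 minutes on ice to thaw.

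Each chilled 4 mm cuvette gets 590 µL of cells and at least 10 µg of Φ3T I-methylated DNA. After two minutes on ice, I will pulse at 2.0 kV, 25 µF and infinite resistance, add 1 mL of warm 2×YTG and move the cells into 9 mL more. After at least four hours at 37°C, I will pellet at room temperature, resuspend in 0.5 mL and spread tenfold dilutions on selective clostridial growth medium. Dividing colonies by both micrograms and the fraction plated gives my efficiency.

Other labs have had uneven success, so I will rehearse with a replicating control first. Some colonies will be siblings formed during recovery, so I will also confirm coverage by sequencing.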